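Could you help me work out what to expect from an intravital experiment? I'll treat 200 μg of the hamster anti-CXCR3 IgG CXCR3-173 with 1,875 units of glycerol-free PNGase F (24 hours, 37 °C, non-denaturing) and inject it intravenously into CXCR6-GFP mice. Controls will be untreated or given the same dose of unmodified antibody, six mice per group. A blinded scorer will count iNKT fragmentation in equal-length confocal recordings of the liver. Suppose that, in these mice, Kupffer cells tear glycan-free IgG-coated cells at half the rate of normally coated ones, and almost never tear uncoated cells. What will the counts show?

Start with what the antibody goes through. It spends a day at 37 °C in mild buffer, which an IgG normally tolerates well. PNGase F removes N-linked glycans without cutting the backbone, and the Fc glycan is far from the antigen-binding sites. Binding would also have to fall drastically to matter, because 200 μg gives a rough initial plasma concentration of 1 μM, well above what is normally needed to saturate a receptor. Failure to coat the cells is therefore unlikely.

Folded IgG loses its glycans more slowly than denatured protein, so some could remain. However, the Fc site is accessible to this enzyme, and roughly nine units per microgram for 24 hours is a reasonable digestion. Even if a fifth of the antibody kept full activity, a simple proportional estimate would move the relative rate only from 0.5 to 0.6. A small heavy-chain shift on a reducing gel would confirm the digestion.

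Once the antibody is injected, an iNKT cell crawling in the sinusoids is coated within minutes and repeatedly meets Kupffer cells. Torn cells may then disappear, so the unmodified antibody could use up its targets sooner and narrow the difference in counts. If it removed 30% of the cells during a recording, the ratio would be about 0.54, and at 50% it would be about 0.59. It would take around 90% removal to reach 0.76, so this matters mainly for long or late recordings. Start imaging promptly, at the same interval after injection in each mouse.

You should see almost no fragmentation in untreated mice, the most with unmodified antibody, and about half as much, perhaps slightly more, with the PNGase F-treated antibody. That group should remain clearly above the untreated baseline, indicating that the glycan contributes to tearing but is not essential for it.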